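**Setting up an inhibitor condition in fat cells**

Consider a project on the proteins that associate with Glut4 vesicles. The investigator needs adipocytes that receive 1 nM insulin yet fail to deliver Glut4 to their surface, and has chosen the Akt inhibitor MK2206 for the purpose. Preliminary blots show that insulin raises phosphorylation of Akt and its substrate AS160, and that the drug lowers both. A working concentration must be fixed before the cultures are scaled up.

The concentration should be set by measuring Glut4 delivery directly. MK2206 can abolish translocation while only partly suppressing AS160 T642 phosphorylation, so an investigator who insists on an empty lane will pass over effective doses. A threshold, other sites or other substrates might explain the discrepancy. Alternative proxies are also unreliable: Akt S473/474 phosphorylation can drop by roughly four-fifths with translocation intact, and glucose uptake includes transport by Glut1.

**Titration.** Prepare cells expressing HA-Glut4-GFP, with and without the inhibitor-resistant kinase Akt2-W80A, holding both proteins close to endogenous abundance. Withdraw serum for two hours. Pre-treat for 60 minutes with vehicle or a half-log series spanning 0.01–10 µM, then incubate paired samples for 30 minutes with and without 1 nM insulin. Label surface HA without permeabilization. Record the background-corrected HA/GFP ratio for about 50 cells per condition in at least three independent experiments, and compute:

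Fraction remaining = (insulin with drug − drug alone) / (insulin with vehicle − vehicle alone)

The working dose is the lowest that brings this fraction within a predefined tolerance appropriate to the noise, such as 0.05–0.10. Around 1 µM is expected to be enough. Blots serve only to document that Akt was engaged.

**Validation.** At the working dose, W80A cells should show the same insulin dose-response as uninhibited controls. Without drug, the mutant should leave the response unaltered. Together, these observations attribute the block to Akt. Resistance is established only up to 1 µM, and failed rescue above that may reflect inhibition of the mutant or off-target action. Proceed where both block and rescue are complete.

**Scope.** These values derive from a single mouse line, and experience elsewhere is mixed, so compare blot and surface signal locally. Different cells, saturating insulin, briefer pre-treatment and other Akt outputs each require a new titration.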